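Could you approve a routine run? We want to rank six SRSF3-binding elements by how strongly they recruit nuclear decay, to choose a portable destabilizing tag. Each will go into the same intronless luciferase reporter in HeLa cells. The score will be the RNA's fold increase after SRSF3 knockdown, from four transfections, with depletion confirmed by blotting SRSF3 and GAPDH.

Your score assumes that taking away a protein cancels just one of its actions. Because cellular jobs rely on common components, others often suffer as well, and their contribution ends up in the same number. I'm reminded of the ion channel ASIC3, where mutations that erase a drug effect also alter drug-free behaviour. What looks like a lost binding site may be a damaged gate.

For you, the gate is the degradation machinery. If that weakens, a reporter can rise whether or not its element recruits anything, and you could pick an ineffective tag.

SRSF3 knockdown in HeLa cells also depletes NEXT, the exosome adaptor made of RBM7, ZCCHC8 and MTR4. That could explain much or all of an increase, even with SRSF3 bound, so revise before running. Blot for all three subunits, and describe the fold changes as possibly including NEXT loss. For the ranking, compare each element's decay with that of its binding-site mutant in undepleted cells. Measure nuclear and cytoplasmic RNA, since these elements may also promote export.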